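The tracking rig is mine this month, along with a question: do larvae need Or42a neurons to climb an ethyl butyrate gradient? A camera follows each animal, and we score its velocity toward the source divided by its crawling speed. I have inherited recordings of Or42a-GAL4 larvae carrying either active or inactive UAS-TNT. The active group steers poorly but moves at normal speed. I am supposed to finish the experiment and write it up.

Before crediting the neurons, I need to see how active TNT larvae steer without GAL4. That strain can apparently weaken attraction by itself, and a camera would record the weakness just as it records silencing. Inactive TNT cannot mimic a leak of active protein, backcrossing keeps the insertion, and normal speed says little about smell. The evidence comes from one odor and assay, so I will check on this rig.

I will cross each TNT line to our background strain, then track those offspring and the driver with inactive TNT over several source concentrations. The lowest at which all three climb strongly and similarly becomes my dose, fixed before I record more silenced animals. Good wild-type performance cannot settle that choice.

Then I will run all four genotypes together and fit a driver by TNT form ANOVA to arena means. My estimate, with its confidence interval, is the active minus inactive difference with the driver, less that difference without it. Silenced larvae must fall below both the driven inactive and undriven active groups in post-hoc tests. For now, the recordings show only a genotype difference.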